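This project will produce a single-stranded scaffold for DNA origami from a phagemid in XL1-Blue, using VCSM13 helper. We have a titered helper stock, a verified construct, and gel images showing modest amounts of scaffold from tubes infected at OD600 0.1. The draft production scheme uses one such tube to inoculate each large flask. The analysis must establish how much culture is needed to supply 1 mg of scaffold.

We will not extrapolate from final culture volume until we know what controls yield. With DH12S and M13KO7, it is the initial number of infected cells. Infection near OD600 0.6 gives several times the ssDNA obtained at 0.05–0.1, excess helper adds nothing, and subsequent dilution can abolish production. Findings vary among laboratories, and some strains tolerate dilution well, so our pairing needs its own check.

1. We will grow replicate small cultures in selective 2xYT at 37 °C and infect at OD600 0.1 or 0.6. MOI will stay at 4, with pfu calculated as 4 × OD600 × 8 × 10⁸ × volume in mL.
2. After 30 stationary minutes and 90 shaking minutes, we will dilute part of each culture by the proposed production factor. Equal volumes of diluted and undiluted culture will shake overnight with 75 µg/mL kanamycin.
3. Particles from 1 mL of each will be digested at 42 °C for one hour in 50 µL of TE containing 0.1% SDS and 100 µg of proteinase K.
4. We will quantify scaffold bands against an ssDNA standard on 0.7% agarose, excluding any helper band. Overnight turbidity will not count as evidence of production.
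5. We will adopt the better density and allow dilution only if yield per milliliter holds up. If the comparison is unclear, we will infect at 0.6 in the final volume.
6. We will run the chosen condition at 200 mL in a 2 L baffled flask at 225 rpm. Cleared, filtered supernatant will be precipitated with 0.2 volumes of 30% PEG-8000 in 3 M NaCl for at least an hour at 4 °C. Pelleted particles will undergo lysis in 2% SDS for 20 minutes at 70 °C, followed by plasmid-kit neutralization, clarification and anion exchange.
7. Dividing 1 mg by the recovered mass and rounding up will give the number of identical flasks required.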